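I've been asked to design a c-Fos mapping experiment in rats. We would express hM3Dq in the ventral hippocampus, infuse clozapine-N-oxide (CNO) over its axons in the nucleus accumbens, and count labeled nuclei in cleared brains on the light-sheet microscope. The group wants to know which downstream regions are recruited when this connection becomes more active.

The whole map depends on the infusion strengthening the connection, and c-Fos can't verify that. More labeled cells downstream could reflect either excitation or relief from inhibition.

I also can't infer the sign from the receptor's reputation. In slices of rat basolateral amygdala, CNO can cut transmission from hM3Dq-expressing ventromedial prefrontal terminals by around a third. Labs don't all find the same thing, and mine is another pathway in a living animal, so I take this as a reason to measure.

I'll need pilot rats with hippocampal channelrhodopsin plus hM3Dq, and others with channelrhodopsin alone. Alternating their accumbens slices with matched timing, I'll record five steady minutes of evoked currents, apply 10 μM CNO, and average the closing five minutes. The percentage change is 100 × (CNO − baseline)/baseline. Drifting controls would call for vehicle-only runs.

A rise unique to hM3Dq slices would justify confirming the direction in vivo. Without one, I'd try optogenetic terminal stimulation and validate it, remembering that it may recruit collaterals. I'm booking the patch rig before ordering the mapping cohort.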